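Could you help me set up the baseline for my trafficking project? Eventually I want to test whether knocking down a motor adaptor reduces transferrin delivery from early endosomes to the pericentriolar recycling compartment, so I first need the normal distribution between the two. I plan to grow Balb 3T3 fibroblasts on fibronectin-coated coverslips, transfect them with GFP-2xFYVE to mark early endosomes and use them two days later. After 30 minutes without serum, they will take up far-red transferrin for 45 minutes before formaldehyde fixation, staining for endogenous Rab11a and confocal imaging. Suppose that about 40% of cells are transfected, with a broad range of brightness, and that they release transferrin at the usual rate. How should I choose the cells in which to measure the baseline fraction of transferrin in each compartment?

The natural choice is the dimmest cells in which we can still outline endosomes, since 2xFYVE binds PI3P and can compete with the proteins that need it for fusion and sorting. But dim cells are not necessarily normal, so we should ask what would show that they are.

The usual release rate argues against a gross recycling block. However, transferrin can return to the surface directly from early endosomes as well as through the recycling compartment. If the probe reduced pericentriolar delivery and the direct route compensated, release could look normal while our baseline already resembled the knockdown phenotype. That is only a risk, but two days of expression leaves time for it.

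Could timing mislead us instead? Assuming a recycling half-time of 15 minutes, loading lasts 45/15 = 3 half-times, bringing us near steady state. Severalfold slower turnover would spoil that, but your normal release makes it unlikely.

Brightness could also bias the measurement itself, because brighter cells reveal more endosomes and so capture more transferrin in the GFP mask. We therefore need a comparison that doesn't depend on GFP. Fortunately, 100 − 40 = 60% of cells are untransfected, share the same coverslip and treatment, and carry both transferrin and Rab11a signals. They can't give us the early endosome fraction, but they can tell us whether pericentriolar delivery is normal.

So we should sample healthy, well-spread cells without looking at their transferrin, and measure the fraction of whole-cell transferrin in the pericentriolar Rab11a region from z-stacks. Untransfected neighbours set that baseline. We then plot the same fraction against GFP brightness and measure both compartments only in the brightness range that matches the neighbours, fixing that range before any knockdown.

I'm fairly confident that bright cells will be perturbed, but much less sure that a usable dim range exists. As our one precaution, we should stain a parallel untransfected coverslip for EEA1 and Rab11a. If even dim cells deviate, that becomes our baseline and we drop the probe.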